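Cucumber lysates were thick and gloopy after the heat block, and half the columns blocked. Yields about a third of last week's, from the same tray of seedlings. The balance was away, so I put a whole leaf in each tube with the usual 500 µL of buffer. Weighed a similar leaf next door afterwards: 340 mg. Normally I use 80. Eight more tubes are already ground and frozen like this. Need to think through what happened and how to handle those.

I overloaded the preps: 340 mg is over four times my usual input, so lysis was poor and polysaccharides and debris blocked the columns. The frozen eight should be fine once the ratio is restored.

- I can transfer about a quarter of each powder with a chilled spatula into 500 µL of buffer, keeping the rest frozen.
- If it won't divide without thawing, I'll rinse it into a larger tube with about 2.1 mL of buffer, scale up the RNase, lyse, and take my usual volume forward.
- Either way, I'll spin for five minutes at full speed before any column and take only clear supernatant.

I'll try one tube first. If it's still gloopy, I'll double the buffer again before doing the other seven.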